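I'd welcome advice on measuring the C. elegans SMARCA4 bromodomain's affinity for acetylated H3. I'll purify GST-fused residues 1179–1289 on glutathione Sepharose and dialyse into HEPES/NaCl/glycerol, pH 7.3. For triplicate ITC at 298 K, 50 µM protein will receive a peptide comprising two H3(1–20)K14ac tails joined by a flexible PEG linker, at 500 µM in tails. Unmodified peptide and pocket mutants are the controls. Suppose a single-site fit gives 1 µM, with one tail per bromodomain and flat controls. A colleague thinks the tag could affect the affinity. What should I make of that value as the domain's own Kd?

GST forms a stable dimer, so your fusion presents two bromodomains to a peptide with two tails. Once one tail binds, the other is held at high local concentration near the second pocket, and a flexible linker makes bridging likely. That can tighten apparent binding tenfold or more. One peptide per dimer still gives one tail per domain and can fit a single-site curve, while flat controls establish only specificity.

Your colleague is therefore right. Treat 1 µM as an apparent affinity for this bivalent pair, with the domain's own Kd probably substantially weaker. Cleave off GST, isolate the monomeric domain by gel filtration, and titrate single H3(1–20)K14ac tails, using higher concentrations if needed.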